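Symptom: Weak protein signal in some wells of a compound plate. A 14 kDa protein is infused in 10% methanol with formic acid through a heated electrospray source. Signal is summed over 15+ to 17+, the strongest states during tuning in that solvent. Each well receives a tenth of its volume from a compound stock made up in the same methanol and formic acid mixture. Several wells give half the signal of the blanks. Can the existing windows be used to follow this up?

The stocks are made in the tuning solvent, so dosing introduces no new solvent. Windows need rechoosing when samples bring in something like 5–15% DMSO, which can lower charge even on acid-unfolded proteins, by two or three charges near 15%. That effect varies between labs and needs a matched control wherever DMSO is present. These wells contain none, so keep 15+ to 17+. Reinfuse a blank to confirm stable response, then inspect the weak wells as usual for adducts, precipitation, pipetting errors or ion suppression by the compound.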